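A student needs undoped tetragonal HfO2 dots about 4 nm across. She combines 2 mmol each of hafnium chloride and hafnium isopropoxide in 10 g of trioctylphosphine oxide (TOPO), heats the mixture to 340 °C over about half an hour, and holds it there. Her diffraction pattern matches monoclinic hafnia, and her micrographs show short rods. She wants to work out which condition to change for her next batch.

Heat the TOPO alone to 340–390 °C, then drop in the premixed solids at once, under argon and behind a shield in a hood. The reasoning, though inferred, runs as follows. Phase depends on how crystals first grow. A gradual ramp lets them nucleate between 200 and 340 °C, where lengthwise growth produces monoclinic rods. Lowering the final temperature cannot avoid this window, but starting above it does. The crystals then form small and rounded, so surface energy stabilizes the tetragonal phase. Choosing 390 °C retains that phase and slightly reduces their size.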